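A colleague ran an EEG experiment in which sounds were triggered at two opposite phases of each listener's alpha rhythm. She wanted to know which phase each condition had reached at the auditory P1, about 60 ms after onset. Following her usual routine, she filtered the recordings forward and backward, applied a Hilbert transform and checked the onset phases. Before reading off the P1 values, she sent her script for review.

Her onset check cannot validate the P1 values. Zero-phase filtering can make opposite conditions appear nearly aligned 60 ms later, probably because later evoked activity leaks backward. Such convergence would not mean targeting failed.

She should Fourier transform raw windows ending at P1, zero the negative frequencies and double the positive ones. Next she should multiply by a causal band-pass filter's complex response (0.75 to 1.25 times alpha frequency), invert, and take the last sample's angle. Expect nearly opposite means, although these largely reflect prestimulus activity and cannot exclude real resetting.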